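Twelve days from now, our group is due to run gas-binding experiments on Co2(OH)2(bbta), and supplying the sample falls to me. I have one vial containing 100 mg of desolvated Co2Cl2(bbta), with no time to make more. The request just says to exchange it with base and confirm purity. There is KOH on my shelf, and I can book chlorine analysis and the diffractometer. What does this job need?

Choosing the base matters most, and I will choose 1 M aqueous ammonia. KOH can leave significant Co(OH)2 mixed with this framework, and neither a low chlorine figure nor surviving framework peaks would rule that out. The case against KOH is only a little diffraction evidence, with different outcomes in different labs, but ammonia largely avoids the problem and fits my schedule. I will still check what I make.

Days one to three are for three 24-hour soaks at room temperature, each in a fresh 100 mL, with filtration between them. Days four to six are for water, changed every day until pH paper no longer reads basic. On day seven I will filter, rinse with methanol, and heat under vacuum at 160 °C for 12 hours. The powder should be yellow-orange, and it goes under nitrogen.

I'll book both analyses for day eight, asking for diffraction settings that suppress cobalt fluorescence. I expect under 0.01% chlorine and no Co(OH)2 reflections, and with those in hand I will deliver the vial.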